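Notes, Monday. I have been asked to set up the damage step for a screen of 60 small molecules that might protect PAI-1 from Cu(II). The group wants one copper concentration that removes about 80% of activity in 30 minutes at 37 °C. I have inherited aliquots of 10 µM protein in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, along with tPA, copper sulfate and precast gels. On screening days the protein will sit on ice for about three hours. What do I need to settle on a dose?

My first thought is to add copper in the storage buffer, since it keeps PAI-1 from going latent. But that much ammonium sulfate also suppresses inactivation by copper. At 250 mM, even 1000 µM copper should leave more than half the activity, whereas at 100 mM about 150 µM should halve it. So I need the high salt for the wait on ice and about 100 mM for the reaction.

1. I will keep the aliquots cold and undiluted until the last moment.
2. I will prepare copper in 17 mM MOPS at 5/3 of each final concentration, covering zero and 5–1000 µM final. Copper can pull the pH down by about 0.2 units, so I will adjust these solutions to give pH 7.4 at 37 °C.
3. I will mix 20 µL of protein with 30 µL of copper solution. That gives 4 µM PAI-1, 50 mM MOPS and 100 mM ammonium sulfate. Any salt that comes with the compounds must count towards that total.
4. After exactly 30 minutes at 37 °C, I will add equimolar tPA and run non-reducing SDS-PAGE.
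5. I will subtract background from each complex band and divide by the copper-free sample incubated alongside it. That control will itself lose roughly a quarter of its activity, so fresh protein would be the wrong reference.
6. I will plot the fraction against log copper and interpolate at 0.2, expecting a dose above 150 µM.
7. I will confirm that dose after the full three hours on ice, at the protein concentration used in the screen.

These midpoints rest on little replication, and I cannot assume that dilution fully restores sensitivity. My pilot will therefore include a parallel series in storage buffer. If the diluted series looks flat, I will recheck its final salt before reaching for more copper.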